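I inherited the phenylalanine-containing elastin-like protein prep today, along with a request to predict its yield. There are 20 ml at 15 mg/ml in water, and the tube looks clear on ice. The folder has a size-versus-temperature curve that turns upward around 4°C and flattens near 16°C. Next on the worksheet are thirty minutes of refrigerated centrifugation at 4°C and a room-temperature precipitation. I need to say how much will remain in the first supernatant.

I start with 300 mg, but I can't promise all of it, because small aggregates can escape my eye. Nor should I predict zero. The curve puts 4°C at the very beginning of aggregation, where most protein should stay suspended.

So my answer depends on the timer. Thirty minutes might leave about 200 mg, whereas a couple of minutes should leave nearer 240 mg. I'm borrowing rough fractions from just one other construct, so I need my own measurement.

I'll run small portions at 17,000 g for 2, 10 and 30 minutes and check whether they warm up. After correcting gel band intensities for volume and dilution, I'll divide the target in each pellet by the total in both fractions. My forecast becomes 300 mg × (1 − that ratio). If two minutes removes the contaminants, I'll change the worksheet.

Would urea save the remainder? At 4 M it could move the transition past 50°C, and my room-temperature precipitation would fail. I'll stay with water and cut the time first.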